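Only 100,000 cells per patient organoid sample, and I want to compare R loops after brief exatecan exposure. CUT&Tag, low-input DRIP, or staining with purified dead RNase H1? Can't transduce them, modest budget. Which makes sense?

I'd use low-input DRIP-qPCR, provided a few loci will answer your question. It's cheap and has a clear specificity control. Top1 poisons can also raise hybrids at some sites while lowering them at others, which a whole-nucleus measurement can miss.

Your cells contain roughly 600 ng of DNA before losses, so pilot at that scale on an expendable organoid line. Remove the matrix and split each sample between vehicle and exatecan, starting around 100 nM for 10 to 30 minutes. Wash both and allow 15 minutes in drug-free medium at 37°C, because lysing while Top1 is trapped leaves nicks that probably let hybrids unwind. Exatecan may reverse more slowly than camptothecin, so try 0, 15 and 30 minutes of recovery in the pilot, then keep the interval fixed. Lyse in SDS and digest thoroughly with proteinase K. Extract gently with glycogen carrier and low-bind tubes, restriction digest, save 10% as input, and divide the rest with and without RNase H.

That leaves around 100 ng per IP, enough for about three or four loci in duplicate. Try 0.5 to 1 µg of S9.6, include RPL13A and a negative locus, and add a synthetic hybrid spike-in to track recovery. I'd want reproducible, roughly tenfold enrichment that disappears with RNase H before using patient material.

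Staining with dead RNase H1 is the better choice if you want overall levels or variation between cells, and it's my fallback if the pilot fails. It needs no transduction and only a few thousand cells per well, though you do need good protein. Fix straight after treatment, without the drug-free interval. Include a well pretreated with active RNase H, measure a few hundred nuclei per condition, and score nucleoli and nucleoplasm separately because they can respond differently.

Choose CUT&Tag only if you need to discover sites genome-wide. It suits your cell numbers, but sequencing costs add up, and Tn5's preference for open chromatin complicates interpretation when a drug alters transcription. It would need RNase H controls and a spike-in too.

Whichever you use, process each patient's vehicle and drug samples together and count patients as your replicates.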